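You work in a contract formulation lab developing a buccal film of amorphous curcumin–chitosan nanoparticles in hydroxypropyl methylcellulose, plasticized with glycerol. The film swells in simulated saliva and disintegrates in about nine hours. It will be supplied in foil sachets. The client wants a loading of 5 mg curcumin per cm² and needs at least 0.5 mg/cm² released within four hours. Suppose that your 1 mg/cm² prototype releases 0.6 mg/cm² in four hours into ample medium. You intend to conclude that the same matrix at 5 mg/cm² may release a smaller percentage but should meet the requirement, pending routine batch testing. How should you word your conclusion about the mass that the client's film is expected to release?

The arithmetic looks comfortable: the prototype releases 60%, and the client's film needs only 10%. Simple diffusion from a matrix of dispersed solid would give roughly a square-root gain, to about 1.3 mg/cm². But that assumes the solid and the matrix behave identically at five times the loading, and one prototype cannot establish this.

Consider the water available. A swollen film holding perhaps 50 µL/cm² contains a nominal 20 mg/mL of curcumin at the lower loading and 100 mg/mL at the higher. Even amorphous curcumin dissolves at only tens of micrograms per millilitre or thereabouts. Both films therefore saturate their pore water, and extra drug adds reserve without raising the driving concentration. If transport from the surface is limiting, release could stay near 0.6 mg/cm², leaving only a 17% fall before failure.

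Nor is that plateau a floor. Release depends on supersaturated curcumin escaping before it crystallizes. The client's film has about a fifth as much protective hydroxypropyl methylcellulose per unit drug, with particles packed closer together. Aggregation and crystallization on wetting could both accelerate, and once crystals spread, they pull the dissolved concentration towards the much lower crystalline solubility. The absolute mass released could then fall, despite the larger dose.

The reassuring details do not address this. Ample medium prevents saturation outside the film, not inside it. Disintegration at nine hours comes too late to free most trapped particles. Foil reasonably disposes of light and storage humidity, but offers nothing once saliva enters.

I would write: "Four-hour release at 5 mg/cm² cannot be predicted from the prototype. Crystallization in the hydrated film could reduce the mass released below the prototype's 0.6 mg/cm² and the required 0.5 mg/cm². Compliance must be established by measuring dissolved curcumin released at full loading before this formulation is accepted." Failure is unproven, but I consider it too plausible to say "should meet".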